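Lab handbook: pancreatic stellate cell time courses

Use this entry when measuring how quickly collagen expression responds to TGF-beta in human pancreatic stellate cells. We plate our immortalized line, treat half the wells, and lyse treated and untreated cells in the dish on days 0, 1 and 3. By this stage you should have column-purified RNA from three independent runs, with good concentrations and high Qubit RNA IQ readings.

Go straight ahead with routine RT-qPCR, and keep the early harvests.

1. Record the source as an established line, because the source determines the risk. Fresh pancreatic isolates contain acinar cells loaded with RNase. In neonatal pig islets, assume an RNA integrity number of only about 2 to 3 on days 0 and 1. IQ may miss that damage, so those extracts need electrophoresis. Our line contains no acinar cells, and the sparse evidence against IQ does not show that it fails in clean cultures.
2. Put equal RNA amounts into reverse transcription, so that raw Ct values are comparable.
3. Include no-template and no-reverse-transcriptase controls, which reveal contamination and genomic DNA.
4. Confirm that the reference genes hold steady, since treatment can alter their expression.
5. Normalize collagen to those genes, then divide each treated value by its same-day control. This separates the response from the effect of time in culture.
6. Note that integrity was screened by IQ and not confirmed electrophoretically, so that readers know what was measured.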